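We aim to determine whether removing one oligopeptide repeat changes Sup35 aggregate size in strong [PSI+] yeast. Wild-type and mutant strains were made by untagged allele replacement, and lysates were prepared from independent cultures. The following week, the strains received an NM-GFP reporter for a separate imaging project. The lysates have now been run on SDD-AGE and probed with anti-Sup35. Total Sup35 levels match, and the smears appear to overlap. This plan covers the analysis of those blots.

Labeling these blots inconclusive because of NM-GFP would discard a valid comparison. A tagged prion-domain fragment can conceal a mutation's effect on aggregate size when it is expressed in the cells being measured, even from a single matched copy under the native promoter. Our lysates were made before the reporter was introduced. Their aggregates formed from untagged, full-length Sup35, so the standard analysis applies and no strains need rebuilding.

We will use unsaturated exposures, subtract background and scale each lane's aggregate profile to its total aggregate signal. For each lane, we will record the migration distance that divides that signal in half, along with the width of the smear. Mutant and wild type will be compared within each gel, with independent cultures as the replicates, and the difference will be reported with its confidence interval.

If the profiles agree within the variation among cultures, we will conclude that removing the repeat causes no detectable change in aggregate size in this prion variant and background. A consistent shift will be attributed to the mutation.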